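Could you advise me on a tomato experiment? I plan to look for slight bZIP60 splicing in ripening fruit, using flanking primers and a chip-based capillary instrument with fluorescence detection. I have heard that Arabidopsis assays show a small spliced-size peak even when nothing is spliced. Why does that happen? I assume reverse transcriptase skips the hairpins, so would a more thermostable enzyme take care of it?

Changing that enzyme is no fix, because Arabidopsis genomic DNA gives the peak without reverse transcription. The double hairpin might generate it during PCR, but trace contamination or a comigrating product could also be responsible. Whether tomato shows it is not established, so include the cheap controls. Put a no-template reaction and replicates of fresh genomic DNA, matched for unspliced template, in the same PCR and run as your fruit samples. Clean up and repeat if the blank has the peak. Otherwise, call splicing only above the genomic DNA mean plus three standard deviations.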